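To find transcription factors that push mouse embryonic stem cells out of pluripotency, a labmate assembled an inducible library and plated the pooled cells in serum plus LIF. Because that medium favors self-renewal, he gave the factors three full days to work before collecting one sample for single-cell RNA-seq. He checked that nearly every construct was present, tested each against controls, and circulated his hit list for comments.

The weak point is the three-day wait. Strong factors do not need that long to overcome LIF, since they remodel expression in the first 12–24 hours. From then on, slower division and extra death shrink their share of the culture. A deficit of one doubling per day leaves half the starting representation after one day and only an eighth after three. A construct can therefore be present yet too scarce to test, and the list may omit the very factors he most wants.

He should rerun the screen, collect at about 24 hours, and treat that as the primary result. The existing sample remains useful for slower factors. At both times he should report cell numbers next to scores. Any factor that scores early and fades later should stay on the list and be retested in its own well.

Support for this schedule comes from a single cell background. He can verify it by tracking markers, cell numbers, and death for a few strong and weak factors at 12, 24, 48, and 72 hours.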